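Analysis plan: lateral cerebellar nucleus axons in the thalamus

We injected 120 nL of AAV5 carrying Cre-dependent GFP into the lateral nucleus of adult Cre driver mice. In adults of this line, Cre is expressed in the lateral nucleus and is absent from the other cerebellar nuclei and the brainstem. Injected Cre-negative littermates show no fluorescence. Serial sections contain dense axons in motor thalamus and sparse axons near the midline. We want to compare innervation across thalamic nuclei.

A labeled projection can originate from any neuron that both received the virus and could express its cargo. This causes trouble when AAV1-Cre is injected into the cerebellar nuclei of reporter mice. Virus can reach parabrachial neurons, probably along the superior cerebellar peduncle, and their targets then pass for cerebellar ones.

Here, expression requires Cre supplied by the mouse, and the brainstem has none. Any parabrachial neurons reached by the virus will stay dark, and the blank littermates show that Cre-independent expression is not contributing visible signal. We will therefore attribute the axons to the lateral nucleus and analyze them as usual, without parabrachial exclusion criteria.

We will confirm injection placement, register sections to the atlas, and segment axons using fixed imaging and threshold settings. For each thalamic nucleus, density will be GFP-positive area divided by sampled area. We will normalize this to the number of labeled lateral nucleus neurons and compare regions within animals, treating each mouse as one replicate. Midline axons will be included, with boutons examined to distinguish likely terminals from passing fibers.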